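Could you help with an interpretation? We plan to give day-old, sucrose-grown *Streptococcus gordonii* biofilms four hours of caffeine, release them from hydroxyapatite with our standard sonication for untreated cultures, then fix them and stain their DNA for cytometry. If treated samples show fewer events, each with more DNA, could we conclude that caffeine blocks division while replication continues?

Not until you know what an event contains. You are treating each detected particle as an individual, and whenever individuals travel together, their number reads low and their contents read high. Purified gene delivery particles do this in light scattering: they cluster, probably through surface sugars, and appear several times their real size.

For you, several ordinary cells crossing the laser together would mimic one undivided cell with extra chromosomes. You could report a division block that doesn't exist.

There is a specific reason to check. In *S. mutans*, caffeine or xylitol can render established biofilms resistant to sonication within four hours, apparently by inducing a lectin that grips the matrix. Settings adequate for controls then leave large aggregates. Your species may or may not respond that way.

Run treated and untreated pilots through 4, 8, 12 and 16 ten-second cycles, and view at least three fields each in transmitted light. Find the shortest routine that disperses the hardest sample without damaging controls, and process every group with it before comparing DNA per event.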